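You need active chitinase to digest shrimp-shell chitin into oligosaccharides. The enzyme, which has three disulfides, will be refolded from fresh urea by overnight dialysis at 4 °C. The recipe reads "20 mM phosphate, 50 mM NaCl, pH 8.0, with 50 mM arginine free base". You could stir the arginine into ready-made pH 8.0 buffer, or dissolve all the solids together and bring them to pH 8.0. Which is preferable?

Model answer. Carbamylation is the familiar worry, but fresh urea and a cold overnight exposure keep it small. More significant is that only one route resets the solution after the additive goes in. An ingredient may work partly by shifting the conditions around it, and resetting them removes that contribution.

Here the first route ends near pH 10–10.5 and the second at 8. Alkalinity probably discourages aggregation through charge repulsion and quicker disulfide exchange, so the apparently more careful route could leave a precipitate and little enzyme for the digest.

Prefer the first, because the pH rise can be part of arginine's protection. Add 8.71 g/L free base to the prepared buffer and leave it untitrated. Since the support comes from a single chitinase, dialyse one small bag against this and another against a portion titrated to pH 8. Assay both supernatants at the digestion pH, and scale up the one with more total activity.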